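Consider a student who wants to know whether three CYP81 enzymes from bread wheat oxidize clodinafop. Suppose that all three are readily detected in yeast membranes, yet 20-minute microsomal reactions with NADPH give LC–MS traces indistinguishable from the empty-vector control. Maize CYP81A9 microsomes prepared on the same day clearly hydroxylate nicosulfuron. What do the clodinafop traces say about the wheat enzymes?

Retest the three enzymes by whole-cell feeding before calling any of them inactive. Certain wheat CYP81s expressed in yeast can produce small amounts of clodinafop product in 24-hour cultures although none is detectable in microsomes. Longer exposure may account for this, but the cause is uncertain. Detecting the protein does not settle the matter, and the CYP81A9 result validates microsomes for nicosulfuron alone.

First, confirm that the microsomal test was complete. A suitable reaction contains 250 µg of microsomal protein and 200 µM herbicide in 100 µL of 50 mM Tris-HCl at pH 7.5. It receives NADPH to 1 mM, runs at 28 °C for 20 to 120 minutes, and is stopped with an equal volume of acetonitrile:hydrochloric acid (99:1), after which 5 µL is analyzed. Empty-vector and no-NADPH controls belong in the set, together with a known clodinafop-oxidizing enzyme if one is available. Only clear product from that enzyme, with none in the negative controls, validates the format for clodinafop.

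Next comes the decisive step. Add clodinafop at 25 µM to 1 mL of each induced culture and of an empty-vector culture. After 24 hours at 30 °C, compare the supernatants by LC–MS. Even a small product peak matters if the control lacks it. Record the medium and dose, since the outcome may depend on them.

Feeding has limits of its own. It can miss nicosulfuron oxidation, for which microsomes are the first choice, and it cannot supply specific activities. Those require measurable microsomal turnover and an enzyme amount. Where an active preparation lacks the 450 nm carbon monoxide peak, a unique tryptic peptide measured against an isotope-labeled standard gives that amount, inactive protein included.

The student should count an enzyme as active if its culture gives product above the control. If both formats are blank, she should examine substrate stability and cell extracts before reporting no activity detected under those conditions.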